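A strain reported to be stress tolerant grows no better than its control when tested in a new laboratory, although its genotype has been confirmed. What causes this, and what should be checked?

Most likely the stress differs between laboratories, since tolerance often shows only within a narrow window. Run both strains across a range of doses, including no stress. If both grow well, increase the severity, and if both collapse, reduce it. Check actual temperatures, stressor stocks, medium and aeration.

Next, match the precultures, because stationary or previously stressed cells can make the control tolerant too. Confirm that your control is the true parent and that your readout matches the original, as better survival needn't mean faster growth. For yeast growing in heat, an advantage may take a few days to appear, so dilute both strains to OD600 0.1 daily for about a week at the test temperature and compare 24-hour densities once they stabilise.

Finally, genotyping one locus can miss a suppressor, or a background mutation that caused the original result. Request both original strains and the working protocol, and test three cultures of each beside yours. If only theirs differ, sequence the stocks or rebuild the mutant.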